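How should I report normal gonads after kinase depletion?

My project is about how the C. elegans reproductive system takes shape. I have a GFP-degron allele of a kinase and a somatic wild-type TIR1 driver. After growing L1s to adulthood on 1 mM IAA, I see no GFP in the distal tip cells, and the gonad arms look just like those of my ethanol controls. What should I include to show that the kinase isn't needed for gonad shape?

**Best answer:** The natural first move is to show the dark cells beside a normal gonad and call it settled. However, you have tried only one auxin at a modest dose. IAA and K-NAA can produce different phenotypes in the same strain, and fluorescence won't tell you which will be more severe. Some defects also emerge only when IAA is raised to 4 mM.

Pour separate 4 mM IAA and 4 mM K-NAA plates. Pair the first with matched ethanol plates (1% if your stock is 400 mM) and the second with plain plates. Grow your strain and the TIR1-only parent on all four. Follow at least 100 synchronized worms per condition through day four, scoring stage and gonad shape, and verify depletion in several tissues.

A repeatable defect on either compound counts if the controls are healthy. If both give depletion and normal anatomy, write "no requirement detected," and check a null allele if the claim is central. The evidence for disagreement is limited and mostly concerns larval arrest, so your own plates must decide this case.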